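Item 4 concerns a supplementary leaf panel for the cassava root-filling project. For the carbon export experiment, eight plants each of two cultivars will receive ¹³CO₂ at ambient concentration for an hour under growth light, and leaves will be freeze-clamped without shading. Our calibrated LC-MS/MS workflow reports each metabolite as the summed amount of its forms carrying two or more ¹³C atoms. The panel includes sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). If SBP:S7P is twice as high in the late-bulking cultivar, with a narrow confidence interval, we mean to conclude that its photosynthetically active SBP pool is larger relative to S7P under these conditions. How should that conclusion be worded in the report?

The wording depends on whether anything besides the active pools could double this ratio. A leaf can hold metabolite that takes no part in photosynthesis, for example in another compartment or in nonphotosynthetic cells. That would confuse a measurement of total amounts. Your workflow, however, counts only molecules with at least two ¹³C atoms, so an idle, unlabelled store is left out. Natural ¹³C puts two heavy atoms in only about a quarter of one percent of seven-carbon molecules, which is too little to matter here.

Could one cultivar simply label faster? After a very short pulse it could look different for that reason. But Calvin cycle intermediates turn over in seconds to minutes, so after an hour nearly every actively cycling molecule should have at least two of its seven carbons labelled. Because you sum all those forms, differences in how heavily they are labelled drop out. Some label may reach S7P outside the cycle, but describing the denominator as labelled S7P keeps the statement accurate.

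Sampling is the other serious candidate, since SBP changes within seconds when light or CO₂ changes. Ambient CO₂, growth light and freeze-clamping without shading deal with that. Calibration accounts for the two compounds giving different instrument responses, and a narrow interval from eight plants per cultivar makes chance an unlikely explanation. A ratio can rise through more SBP or less S7P, and your phrase "relative to S7P" already allows for both.

You can state the conclusion with confidence, as intended. Write: "Under growth light and ambient CO₂, the photosynthetically active SBP pool was about twice as large relative to labelled S7P in the late-bulking cultivar as in the other cultivar (fold difference and confidence interval; eight plants each), with both pools measured as molecules carrying two or more ¹³C atoms after one hour of ¹³CO₂ labelling."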